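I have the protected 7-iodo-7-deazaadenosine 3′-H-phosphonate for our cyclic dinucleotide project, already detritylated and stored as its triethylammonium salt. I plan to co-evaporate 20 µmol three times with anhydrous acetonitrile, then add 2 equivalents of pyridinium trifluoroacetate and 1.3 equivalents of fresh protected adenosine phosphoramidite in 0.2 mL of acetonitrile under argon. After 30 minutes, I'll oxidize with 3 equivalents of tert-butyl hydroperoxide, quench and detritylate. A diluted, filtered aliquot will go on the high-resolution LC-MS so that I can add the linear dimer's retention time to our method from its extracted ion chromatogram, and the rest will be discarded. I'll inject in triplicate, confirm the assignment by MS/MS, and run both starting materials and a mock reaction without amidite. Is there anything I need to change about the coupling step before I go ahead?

You only need enough authentic dimer to give an identifiable peak, so the question is whether anything could stop the coupling altogether or make you label the wrong peak.

Water is the usual enemy. You have 26 µmol of amidite, which about half a milligram of water could consume, but three co-evaporations, fresh amidite and argon are reasonable protection. The triethylammonium counterion doesn't worry me much either. It is already protonated, and although the H-phosphonate anion will buffer the acid somewhat, two equivalents of pyridinium trifluoroacetate should give adequate activation. If some of the salt stays undissolved in 0.2 mL, or some product stays on the filter, you lose signal. That would matter for a yield, but the dimer that reaches the column should elute at essentially the same time.

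Could the workup leave you with a different molecule? The hydroperoxide oxidizes the new phosphite triester much faster than it attacks the H-phosphonate monoester, so I expect the end you need for cyclization to remain intact. Overoxidation, loss of iodine, loss of a phosphate protecting group and incomplete detritylation all change the mass. Residual tritylated dimer could shed its trityl in the source and appear in your extracted trace, but on reversed phase it should run much later and bring a conspicuous trityl cation. The two monomers could also associate in the source, but your starting material injections, mock reaction and MS/MS give you good means of telling a cluster from a covalent dimer.

The product itself should be two compounds, because the new phosphotriester is a stereocentre. You may therefore see two nearby peaks with the same exact mass and matching fragments, or a single peak if the column doesn't resolve them. A pair would be the expected diastereomers, and both times would belong to your dimer.

I'm confident these conditions will give you plenty for that purpose. Go ahead with the coupling as written.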